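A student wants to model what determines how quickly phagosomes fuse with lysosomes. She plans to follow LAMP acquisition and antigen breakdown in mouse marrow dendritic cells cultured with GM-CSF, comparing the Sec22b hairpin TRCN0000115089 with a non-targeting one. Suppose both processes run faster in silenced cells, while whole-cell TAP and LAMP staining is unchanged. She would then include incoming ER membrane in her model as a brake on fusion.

**1. Would these results justify that brake?**

No. In these cells, the hairpin also removes nearly all peripheral staining for IRAP and syntaxin 6, markers of storage endosomes that TAP and LAMP stains do not track. IRAP knockout is sufficient to accelerate maturation and antigen breakdown, and to impair cross-presentation, with normal calnexin and TAP delivery.

**2. What should she do before modelling?**

She should pair Sec22b staining with each marker in both cultures, collect confocal images at identical settings below saturation, and plot each cell's marker intensity against its residual Sec22b. Marked loss in depleted cells signals a competing explanation. Retention of both makes that explanation unlikely.

**3. Is this certain to identify what sets the speed?**

No. The plots are a workable way to detect the confound, and she should expect to find it. They cannot show how much IRAP loss, if any, explains the acceleration. Adding shRNA-resistant Sec22b is worth trying for specificity, but even successful rescue would not distinguish the routes. She should model faster fusion as a knockdown effect and add an ER brake only on separate evidence.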